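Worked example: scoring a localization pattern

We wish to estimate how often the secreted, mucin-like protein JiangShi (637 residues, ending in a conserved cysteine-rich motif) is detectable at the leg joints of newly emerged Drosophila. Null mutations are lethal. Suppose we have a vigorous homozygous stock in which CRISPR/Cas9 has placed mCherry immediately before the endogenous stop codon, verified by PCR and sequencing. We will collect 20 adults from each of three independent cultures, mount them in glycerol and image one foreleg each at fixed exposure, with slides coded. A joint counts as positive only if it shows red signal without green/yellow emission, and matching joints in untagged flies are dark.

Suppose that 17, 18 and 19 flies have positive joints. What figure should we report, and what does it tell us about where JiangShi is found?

We should report that tagged JiangShi was detectable at the foreleg joints in 90% of newly emerged adults (54 of 60). The leg joints are therefore a regular site of the protein at this stage.

The three cultures give 85%, 90% and 95%, a mean of 90% with a standard deviation of 5 percentage points. Differences of one or two flies are well within sampling variation, so pooling is reasonable and gives a 95% confidence interval of roughly 80% to 95%.

Since we are imaging a fusion, we might wonder whether mCherry, placed beside a conserved cysteine-rich motif, disables the protein and leaves us mapping a nonfunctional product. The stock itself answers this. Null mutations are lethal, and every copy of the gene in these homozygotes is tagged. If the tag seriously disrupted folding, secretion or delivery to the places where the protein is essential, the flies would be dead or sickly. They are vigorous, so we can reasonably take the fusion as a guide to the normal protein.

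The scoring also supports this reading. Cuticle can autofluoresce, but its emission is broad, so red signal without green/yellow emission, at joints that are dark in untagged flies, can be assigned to mCherry. Tagging the endogenous gene keeps expression under its usual control, while fixed exposure and coded slides keep the standard the same for every fly.

The six negative flies need not lack JiangShi, because we examined only one leg from each and counted only signal above our detection limit. Our figure measures how often we can see it: JiangShi is detectable at the foreleg joints in about nine of ten newly emerged flies, consistently across cultures.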